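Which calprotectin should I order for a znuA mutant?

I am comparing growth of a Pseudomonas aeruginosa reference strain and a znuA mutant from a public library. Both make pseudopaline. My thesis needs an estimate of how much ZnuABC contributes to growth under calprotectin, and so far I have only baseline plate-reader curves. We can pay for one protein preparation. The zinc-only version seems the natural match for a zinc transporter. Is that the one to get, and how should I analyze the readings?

Order the wild type, because that is the protein your thesis question concerns. The zinc-only version gives cells a different mixture of available metals, including iron and manganese that would otherwise be bound. In Staphylococcus aureus, those metals seem to hold back metallophore-mediated zinc uptake, so losing the direct importer can hurt with the variant while going unnoticed with native protein.

Pseudopaline is related to staphylopine and also binds several metals, so you could similarly overestimate ZnuABC. The mechanism is unconfirmed and may not carry over to Pseudomonas. Comparing the proteins later would show whether the pattern does.

For now, use one medium with fixed metals and no surplus manganese. Dilute the protein so that parent growth ranges from normal to severely reduced. Remove the blank signal, express each strain's density as a fraction R of its no-protein control, and tabulate 1 − R(mutant)/R(parent) for every concentration.

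If you get roughly zero, request a pseudopaline mutant and a double mutant. The systems overlap if losing both impairs growth more than losing either.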